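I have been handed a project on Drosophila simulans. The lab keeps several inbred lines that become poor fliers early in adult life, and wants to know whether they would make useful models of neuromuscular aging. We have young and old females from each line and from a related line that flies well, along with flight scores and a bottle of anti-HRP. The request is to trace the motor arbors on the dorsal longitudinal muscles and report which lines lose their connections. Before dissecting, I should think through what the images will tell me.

An HRP image arises because the antibody binds neuronal membrane, whether or not that membrane still carries synapses. In poorly flying melanogaster mutants, arbors often hold their length or grow while their boutons lose synaptic proteins. Other backgrounds can show shortening. If I select lines for short arbors, I could discard the very ones we want, so my main measurement will be the share of boutons that keep their markers.

1. I will co-stain both ages for HRP, presynaptic Synapsin and postsynaptic dPak, starting with 48 hours in primary antibodies at 4°C.
2. I will sample an identical volume each time, since a deeper stack contains more neurite. My starting point is thirty 1 µm slices from the anterior surface of fiber D, at 63× with 2.5× zoom.
3. I will trace neurites and mark boutons with only HRP displayed. Picking them by Synapsin would leave out those that have lost it.
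4. I will fix thresholds from young controls and calculate 100 × positive boutons / all boutons for each marker.
5. I will calculate density as 1,000 × boutons / length in µm, and keep raw counts beside it because growth alone dilutes density.
6. I will compare each line with its closest background control through a genotype-by-age interaction, allowing length to move either way.
7. I will set these results against flight at both ages.

Marker loss beyond that of the control would support a maintenance defect even in an expanding arbor, although it would not prove that transmission has failed.

The evidence behind this plan comes from small samples in melanogaster, and I cannot assume it transfers. I will begin with a pilot to confirm that both marker antibodies work in simulans and to learn the direction and size of the changes.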